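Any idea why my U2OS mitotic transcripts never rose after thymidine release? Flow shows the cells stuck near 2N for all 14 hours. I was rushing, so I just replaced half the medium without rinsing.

Almost certainly they were never released. Replacing half the medium only takes a standard 2 mM thymidine block down to 1 mM, which is still enough to stall DNA synthesis. The cells stayed at G1/S, as your flow shows, so they never reached the point where mitotic transcripts rise.

Repeat with fresh cells, since prolonged arrest causes DNA damage and poor recovery. Block at about 30 to 40% confluence with 2 mM thymidine for 18 to 24 hours. Then remove all the medium, rinse three times with warm PBS or medium, and add warm complete medium. Warming everything beforehand keeps this to about five minutes.

Collect at zero and four hours, then every two hours from eight to 16. DNA content should be clearly moving by four hours, with most cells near 4N at around eight to ten. Expect CCNB1 and PLK1 to peak at roughly eight to 12 hours, and plenty of rounded cells at ten to 14. Freeze the lysates and check the flow before spending anything on qPCR.

If properly washed cells are still slow, add 24 µM deoxycytidine to the release medium to restore the dCTP that thymidine depletes.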